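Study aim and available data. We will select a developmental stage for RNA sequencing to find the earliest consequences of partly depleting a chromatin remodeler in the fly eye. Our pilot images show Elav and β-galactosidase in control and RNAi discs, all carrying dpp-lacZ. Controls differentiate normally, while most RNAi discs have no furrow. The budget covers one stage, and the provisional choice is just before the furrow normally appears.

Choose the stage from reporter-free knockdown discs, and hold the sequencing until they have been scored. The dpp-lacZ chromosome can leave controls normal while converting a progression defect into apparent initiation failure. The pilot could therefore direct the whole budget to the wrong event. How often reporters do this is unknown, so we will check our own stocks.

1. We will rear four sibling groups at one temperature: driver alone, driver with reporter, driver with RNAi, and driver with both.

2. Without viewing β-galactosidase, we will record furrow frequency, eye field area, and the proportion of that area expressing Elav.

3. For each measure, we will subtract control from knockdown separately with and without the reporter. Unequal effects will identify the reporter chromosome as a modifier.

4. If reporter-free knockdowns have posterior medial photoreceptors, we will sample when the furrow begins to lag. If they also fail to initiate, the earlier stage stands.

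Sequencing and accompanying phospho-Mad measurements will use reporter-free animals, after a second RNAi and a rescue transgene confirm the phenotype.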